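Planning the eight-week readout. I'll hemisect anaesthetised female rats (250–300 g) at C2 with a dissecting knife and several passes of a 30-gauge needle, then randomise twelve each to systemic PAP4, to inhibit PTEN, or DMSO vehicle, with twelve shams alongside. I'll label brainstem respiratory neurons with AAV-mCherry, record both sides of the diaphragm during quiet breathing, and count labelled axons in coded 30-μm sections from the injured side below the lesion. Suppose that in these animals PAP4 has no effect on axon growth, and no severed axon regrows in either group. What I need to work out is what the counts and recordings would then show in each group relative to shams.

AAV-mCherry fills any axon still connected to a labelled cell body, whether or not it was ever cut. Hemisection interrupts the descending drive on one side, and the severed distal segments degenerate well before eight weeks. Some fibres descend on the intact side and cross below C2, and this crossed phrenic pathway can strengthen with time.

An incomplete cut would add surviving axons and activity. However, repeated needle passes after the knife should leave little tissue, and I randomise after surgery. To mimic a drug effect, substantial sparing would have to cluster by chance in the twelve PAP4 rats, which is unlikely.

I therefore expect similarly low counts in the PAP4 and vehicle groups, far below shams, with the remainder being crossing or occasional spared fibres. During quiet breathing, the injured side of the diaphragm should be silent or weakly active in both groups, while the intact side bursts normally or more strongly in compensation. Shams should show plentiful axons and robust bilateral activity, and PAP4 should close neither gap relative to vehicle.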